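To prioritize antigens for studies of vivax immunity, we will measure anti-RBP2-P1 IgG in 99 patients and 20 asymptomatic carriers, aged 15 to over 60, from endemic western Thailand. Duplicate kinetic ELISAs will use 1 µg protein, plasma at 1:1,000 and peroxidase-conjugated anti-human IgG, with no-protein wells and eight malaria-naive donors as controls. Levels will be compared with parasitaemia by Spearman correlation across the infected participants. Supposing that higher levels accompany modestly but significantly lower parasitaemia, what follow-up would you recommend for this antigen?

The first thing I would check is what else could generate the ELISA signal. A microgram of protein will probably saturate the well, and any tag or expression-host contaminant will coat alongside it. Adsorption can also unfold some antigen, while the blocker and plastic can retain IgG. Your no-protein wells cover the latter background, and naive donors largely cover contaminants. At 1:1,000, with a kinetic readout, plasma interference and substrate exhaustion should be small. To create your correlation, these effects would have to be substantial and track parasitaemia, which seems unlikely. The conjugate does report total IgG, so it says nothing about function.

Age could link higher antibodies with better parasite control through accumulated exposure. It would need to correlate appreciably with both: as a rough guide, correlations of 0.5 with each would produce an association of about 0.25. You have no young children, and transmission in western Thailand is low and patchy, depending heavily on occupation and location. I therefore doubt that age alone is strong enough, and you can check it directly.

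Pooling carriers with patients deserves more attention. Carriers usually have much lower parasitaemia, and if they also have higher antibodies, twenty of them could supply a modest correlation. That would still associate the antibody with parasite control, although it might simply be one marker of broader immunity.

I would keep RBP2-P1 on the shortlist and take it into functional work. First, repeat the analysis within the 99 patients and with adjustment for age and clinical status, ideally comparing other vivax antigens to see whether this one stands out. Then test affinity-purified antibodies for inhibition of erythrocyte binding and ex vivo reticulocyte invasion, and measure subclasses and complement fixation. If those results are encouraging, a prospective cohort with exposure measured can test protection. Your correlation would justify that follow-up without yet establishing that the antibodies protect.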